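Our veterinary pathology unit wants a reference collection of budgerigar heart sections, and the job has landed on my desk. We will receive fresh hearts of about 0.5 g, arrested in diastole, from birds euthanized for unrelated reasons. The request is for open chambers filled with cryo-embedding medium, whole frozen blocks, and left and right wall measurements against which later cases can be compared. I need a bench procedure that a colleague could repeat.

The decision that matters most is how much medium goes in. Filling to the natural diastolic size sounds right for a reference collection, but a small bird's right ventricle can split during freezing with just one stroke volume inside. The medium probably expands against a wall that can no longer give. I should aim only for clearly outlined cavities, starting at half a stroke volume, or about a third of an end-diastolic fill.

1. I will weigh the heart and predict stroke volume in millilitres from 0.175 × M^1.05, with heart mass M in grams. At 0.5 g, this comes to about 85 microlitres.

2. I will deliver half, about 42 microlitres, into each ventricle with a fine syringe, taking back anything extra before freezing.

3. I will try this on a few expendable hearts before committing the collection. The rule rests on limited experience with other species and hearts of roughly one to a few grams, so it may not transfer to mine. If sections show a split right wall or medium outside the cavity, I will reduce the fraction. If chambers collapse, I will search for a leak before increasing it. The chosen fraction then stays fixed.

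4. I will set each heart straight on its long axis for freezing, because slanted cuts make walls look too thick.

5. I will advance transversely in 500 micrometre steps, photographing the specimen on its holder with a scale.

6. Moving toward the apex, I will pick the last two consecutive sections containing the muscular right atrioventricular valve and average ten measurements along each free wall in each. Torn hearts will be left out.

7. I will divide thickness by equivalent diameter, 2 × √(A/π), using total section area for A.

Later cases must be filled and frozen identically, because these reference values belong to the preparation and may differ from those in live birds.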